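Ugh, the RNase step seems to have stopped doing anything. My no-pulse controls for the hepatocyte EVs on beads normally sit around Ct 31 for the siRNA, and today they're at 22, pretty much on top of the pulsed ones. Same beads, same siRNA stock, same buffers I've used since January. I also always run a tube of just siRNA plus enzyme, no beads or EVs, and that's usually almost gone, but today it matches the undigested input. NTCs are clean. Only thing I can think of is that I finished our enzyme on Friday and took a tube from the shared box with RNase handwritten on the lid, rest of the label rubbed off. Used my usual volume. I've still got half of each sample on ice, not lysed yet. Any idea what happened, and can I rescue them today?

The borrowed tube is almost certainly the problem, since digestion also failed without beads or EVs. It may be a different enzyme, such as RNase H, which won't cut an RNA duplex, or a much weaker or dead stock. It could even be RNase inhibitor. Your remaining halves are probably rescuable, because intact EVs should protect their cargo for hours on ice.

Keep them cold and borrow a clearly labelled tube of your usual enzyme, checking its concentration. Put the beads on the magnet, wash twice to remove the mystery reagent, and resuspend in your normal digestion buffer in fresh tubes. Digest pulsed and unpulsed samples together at your usual final concentration, time and temperature, then wash and lyse as normal.

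Alongside, run siRNA alone with no enzyme, the mystery enzyme and the replacement. If the replacement clears it and your no-pulse controls return to about Ct 31, the rescue worked. If both enzymes fail, remake the digestion buffer. Note the extra handling, and compare your EV reference with earlier runs in case you lost material.

If you can't find enzyme today, wash the beads and hold them at 4 °C overnight, treating the results as provisional. Don't freeze or lyse them first, as you need intact membranes. The halves already processed can't tell you anything about loading.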